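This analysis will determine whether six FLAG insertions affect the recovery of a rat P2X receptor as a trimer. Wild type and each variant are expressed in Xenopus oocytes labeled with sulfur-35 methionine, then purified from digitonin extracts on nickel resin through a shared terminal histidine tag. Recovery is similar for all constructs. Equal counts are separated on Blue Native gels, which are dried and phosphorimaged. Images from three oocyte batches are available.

The natural first choice is to compare each variant's trimer band with wild type, and we will do exactly that. Such a reading can mislead on immunoblots, where antibodies may recognize small species but miss assembled ones. Here the signal comes from radioactivity within the purified subunits, which is recorded however they pack. Additional antibody probes are unnecessary.

We will confirm full-length protein by SDS-PAGE and use native exposures within the imager's linear range. After subtracting background, we will integrate the monomer, dimer, trimer, and aggregate regions with the same boundaries in every lane. We will then calculate

trimer fraction = trimer signal / total receptor signal in the lane.

Each variant's fraction will be divided by the wild-type fraction from the same batch, and we will report all three ratios and their mean. Undetectable bands will be recorded as below the detection limit.

A reproducible shift toward smaller species will be interpreted as impaired assembly or reduced stability under these extraction and gel conditions. We will draw no conclusions about gating.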